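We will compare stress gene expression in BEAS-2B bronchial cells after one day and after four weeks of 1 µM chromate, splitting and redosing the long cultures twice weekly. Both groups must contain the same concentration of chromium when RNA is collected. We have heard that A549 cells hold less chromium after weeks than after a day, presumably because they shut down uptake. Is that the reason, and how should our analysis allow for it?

A549 cells split and redosed twice weekly with 1 µM chromate hold about a third as much chromium at harvest as they do after 24 hours. They reach that level within a week and stay there through week five. Why they do so is unsettled, and the drop alone does not show that uptake shuts down. Crowding and dilution through division may contribute, or the difference may come from how long after feeding the cells are collected. Our plan will therefore rely on measurement, which will also tell us whether BEAS-2B cells show a drop at all.

1. Before setting the expression study's doses, run the 1 µM chronic schedule for two weeks. Harvest weekly, alongside a 24-hour exposure at 1 µM and untreated controls. Record confluence and time since feeding.

2. Count each sample, determine its mean cell volume, and measure chromium in the washed cells. Divide the chromium amount by the product of cell number and mean cell volume.

3. Compare the two weekly values to see whether the chronic concentration has steadied. This is the target for the short exposure.

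4. If the target lies below the 24-hour value, calculate a candidate acute dose as 1 µM × chronic level / acute level. A threefold gap would suggest roughly 0.35 µM.

5. Uptake need not scale exactly with dose, so test on both sides of the candidate under comparable culture conditions. For 0.35 µM, use 0.1, 0.2, 0.35, 0.5 and 1 µM, then interpolate to the target.

Without this pilot, a difference in internal chromium could be read as an effect of duration on gene expression. We will collect acute RNA at the dose that reproduces the measured chronic level, even if that dose is well below 1 µM.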